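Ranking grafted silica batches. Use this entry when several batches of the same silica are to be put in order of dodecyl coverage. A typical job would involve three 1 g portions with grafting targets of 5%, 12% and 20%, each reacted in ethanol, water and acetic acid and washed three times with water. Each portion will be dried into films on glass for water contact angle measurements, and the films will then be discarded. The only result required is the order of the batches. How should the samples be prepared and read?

Silica washed this way remains near pH 3. That matters when it is taken into 2-propanol to make surfactant-free bijel fibers by solvent transfer: at 13% grafting, the pores come out about ten times larger than they do after the aqueous dispersion is raised to pH 8. These portions, however, end as dried films. Their contact angles respond strongly to grafting and only slightly to pH between 3 and 9, so the usual procedure applies.

1. Check each silane dose. The moles required are target fraction × silica mass × specific area × silanol density / Avogadro's number, with both area terms in matching units. A dosing error would undermine the comparison with the targets.

2. Give every portion the same three water washes, so that the batches are handled alike. Add no NaOH, since it would do little to the reading.

3. Coat clean slides with equal volumes at equal solids content. Aim for continuous, smooth films, because bare glass and roughness both alter the apparent angle.

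4. Dry all the films under the same conditions. Leftover moisture can change how a drop spreads.

5. Place water drops of one size at several spots on each film, and read them after the same delay. The repeats show how much of a difference is merely scatter.

6. Average the readings for each batch. A higher angle indicates a more hydrophobic surface and heavier grafting. Treat batches that differ by less than the scatter as unresolved.

7. Record the result as a ranking of coverage only. Dried films cannot show whether a dispersion is at the right pH for making fibers.

For this job, measure the particles as washed and list the batches in order of mean contact angle.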